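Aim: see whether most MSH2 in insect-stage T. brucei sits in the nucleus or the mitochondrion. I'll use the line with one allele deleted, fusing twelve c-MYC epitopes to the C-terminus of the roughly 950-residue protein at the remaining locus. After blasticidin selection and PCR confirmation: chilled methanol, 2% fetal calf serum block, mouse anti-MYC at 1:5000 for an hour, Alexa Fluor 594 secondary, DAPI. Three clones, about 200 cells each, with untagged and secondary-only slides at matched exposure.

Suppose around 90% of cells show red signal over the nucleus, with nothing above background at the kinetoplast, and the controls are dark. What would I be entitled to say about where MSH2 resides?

I start with what tagging assumes, namely that the fusion travels where the native protein does. Twelve MYC epitopes add roughly 15 to 20 kDa to a protein of about 105 kDa, near the end involved in ATPase activity and dimerisation. Repair could be impaired, and survival with only the tagged allele doesn't prove otherwise, because cells can live without MSH2. But to change this answer, the tag would have to redirect most of the protein from mitochondrion to nucleus. Mitochondrial import usually depends on the N-terminus, which is untouched, and does not require repair activity. With expression from the native locus and no untagged competitor, wholesale redirection seems unlikely.

Next I ask whether a staining method familiar from mammalian cells suits a trypanosome. It relies on antibodies reaching both compartments. Methanol precipitates proteins and extracts lipids, including those of mitochondrial membranes, and there is no cell wall here. The compact kinetoplast might conceal some epitopes, but hiding most of a protein carrying twelve copies of a linear epitope is a stretch.

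I also remember that the kinetoplast marks only one part of a mitochondrion that branches throughout the insect-stage cell. Protein spread through that network would be dimmer than the same amount in the nucleus. Still, the volume difference is roughly a few-fold, so a mitochondrial majority should produce visible tubular staining, including around the kinetoplast, unless the nuclear signal itself barely clears background. A small pool could easily be missed.

I would be entitled to say that MSH2, detected as a C-terminal fusion expressed from its own locus, is predominantly nuclear in insect-stage cells under these conditions, with no detectable accumulation at the kinetoplast. I would not claim that a minor or stress-induced mitochondrial pool is excluded, or that the images show the fusion to be competent for repair.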